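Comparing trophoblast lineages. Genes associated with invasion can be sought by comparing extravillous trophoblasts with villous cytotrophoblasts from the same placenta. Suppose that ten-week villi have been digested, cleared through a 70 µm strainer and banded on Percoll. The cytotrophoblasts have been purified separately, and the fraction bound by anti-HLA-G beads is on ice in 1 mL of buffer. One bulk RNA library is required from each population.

Bead binding alone does not establish purity. Weakly HLA-G-positive syncytiotrophoblast fragments persist through straining, Percoll and selection, and their transcripts would falsely appear extravillous. Before lysis, stain an aliquot with Hoechst and distinguish small mononucleated cells from large multinucleated bodies. Spread the suspension thinly under a microscope, aspirate the large bodies with a micropipette and count again. Seeing none among 600 objects places them below about 0.5% with 95% confidence. Published support is limited, so retain some fragments and confirm that the cleaned cells express far less CGB-family RNA than they do.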